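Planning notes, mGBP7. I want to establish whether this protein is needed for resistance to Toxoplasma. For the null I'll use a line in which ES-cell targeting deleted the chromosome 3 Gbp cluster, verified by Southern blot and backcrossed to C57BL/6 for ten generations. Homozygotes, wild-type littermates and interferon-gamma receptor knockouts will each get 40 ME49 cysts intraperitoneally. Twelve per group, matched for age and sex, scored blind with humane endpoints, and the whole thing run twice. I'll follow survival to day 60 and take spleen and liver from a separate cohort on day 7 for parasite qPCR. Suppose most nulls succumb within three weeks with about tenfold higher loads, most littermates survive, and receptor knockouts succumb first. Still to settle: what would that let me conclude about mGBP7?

Earlier deaths and tenfold higher loads would seem to say that mGBP7 is needed for resistance. But could mGBP2 be affected too? It is, and beyond any cassette effect: Gbp2 lies within the chromosome 3 cluster, so this line lacks it outright, along with Gbp1, Gbp3, Gbp5 and Gbp7. mGBP2 itself helps attack the parasite vacuole, so the same result could arise with mGBP7 entirely dispensable. Backcrossing, littermates and receptor knockouts cannot separate these genes.

I could conclude only that the cluster is needed for normal resistance. To assign a requirement to mGBP7, make a Gbp7-only knockout, confirm normal induction of its neighbours, and repeat the challenge, ideally with rescue.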